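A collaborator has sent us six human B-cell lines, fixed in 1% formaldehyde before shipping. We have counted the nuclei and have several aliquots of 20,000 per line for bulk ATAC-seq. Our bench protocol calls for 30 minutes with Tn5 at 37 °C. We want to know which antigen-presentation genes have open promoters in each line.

Each read marks a Tn5 insertion. Let P be peak aggregate coverage near transcription start sites (TSSs), and B the coverage 2 kb away. TSS enrichment is P/B. Deeper sequencing multiplies both terms equally, so improving the ratio requires changing where Tn5 inserts.

Temperature does that, in a direction that depends on fixation. In native nuclei, going from 37 °C to 55 °C lowers P/B. In fixed nuclei, it raises P/B about 1.5-fold. Crosslinks might protect chromatin from heat, although that is untested. Your bench protocol would therefore sacrifice promoter signal, and you should tagment these lines at 55 °C for 30 minutes.

Insertions also land elsewhere. At 55 °C, enhancers receive slightly fewer and mitochondrial DNA receives more. With mitochondrial fraction m, D total reads yield D(1 − m) nuclear reads. Obtaining N nuclear reads thus takes at least N/(1 − m), or twice N if half are mitochondrial.

Evidence across cell types is thin, so first measure P/B, m and the fraction of nuclear reads in pooled peaks at both temperatures. Then use one temperature for all six lines.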